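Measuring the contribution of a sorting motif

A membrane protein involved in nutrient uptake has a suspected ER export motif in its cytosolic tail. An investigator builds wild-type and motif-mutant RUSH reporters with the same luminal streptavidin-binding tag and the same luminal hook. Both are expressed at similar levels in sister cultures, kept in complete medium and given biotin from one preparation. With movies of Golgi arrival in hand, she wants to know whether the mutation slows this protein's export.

Arrival time in a RUSH experiment includes the time needed for biotin to enter and free the reporter. This matters when the groups differ by a treatment, such as starvation, that might alter uptake or unhooking. Claims of general slowing under such treatments need support from a different release system and an untriggered endogenous cargo.

Here the cultures share their metabolic state, biotin supply, tag and hook. The mutation lies across the membrane from the site of release, and the question concerns one protein. The ordinary RUSH comparison is appropriate, and it proceeds as follows.

1. Select cells in which the reporter is held in the ER before biotin addition. Apply the same brightness limits to both constructs, and begin with about 20 cells per construct and three independent experiments.

2. Define the Golgi with a separate marker. Measure background-subtracted reporter intensity, G, in that region before release and then roughly every minute until it peaks.

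3. Convert each trace to F = (G − Gbaseline)/(Gmax − Gbaseline), so that it runs from zero to one. Record cells with no measurable rise separately, since their traces cannot be scaled meaningfully.

4. Fit F = 1 − exp(−kt) to the rising phase and obtain the half-time as ln(2)/k. Inspect the residuals. If they show an initial delay, include a lag term for both constructs and report it alongside the half-time.

5. Summarise the cells within each experiment, then calculate the mutant-to-wild-type ratio of half-times. Use the independent experiments as replicates for the confidence interval.

An interval lying above one indicates that the mutation slows the protein's passage from ER to Golgi, as expected if the motif promotes export. A narrow interval around one argues against a large contribution, whereas a wide interval calls for more replication.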